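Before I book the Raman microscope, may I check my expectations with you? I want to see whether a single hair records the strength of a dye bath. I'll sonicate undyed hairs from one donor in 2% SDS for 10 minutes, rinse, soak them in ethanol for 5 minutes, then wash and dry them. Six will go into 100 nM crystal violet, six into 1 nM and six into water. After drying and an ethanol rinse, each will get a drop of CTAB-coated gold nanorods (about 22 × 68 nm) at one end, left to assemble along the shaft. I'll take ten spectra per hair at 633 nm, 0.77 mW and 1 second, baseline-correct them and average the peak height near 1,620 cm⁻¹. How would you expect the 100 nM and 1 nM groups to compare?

Let's follow the dye first. Crystal violet is cationic and sticks to negatively charged hair, and at these low concentrations we expect uptake to rise with bath strength. The ethanol rinse will remove some, but both groups get the same treatment. At 633 nm we are near the dye's absorption band, so resonance adds to the enhancement in the gaps between rods.

Could something else supply our 1,620 cm⁻¹ peak? CTAB is abundant, but it has no aromatic rings, and its nearest strong bands lie around 1,450 cm⁻¹. Keratin has amide I near 1,650 and weak aromatic bands near 1,615, but it is nonresonant and mostly outside the hot spots. Melanin gives a broad background that baseline correction largely removes. To erase the difference, these would have to rival the resonantly enhanced dye at 100 nM, which is unlikely. They matter more at 1 nM, where our water hairs show the floor and companion dye bands near 1,175 and 915 cm⁻¹ confirm identity.

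So we expect the 100 nM hairs to give a clearly higher average peak, with the 1 nM hairs weak and closer to the water controls. The ratio will probably be well below a hundredfold, since uptake and hot-spot occupancy need not scale linearly. Go ahead and book.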